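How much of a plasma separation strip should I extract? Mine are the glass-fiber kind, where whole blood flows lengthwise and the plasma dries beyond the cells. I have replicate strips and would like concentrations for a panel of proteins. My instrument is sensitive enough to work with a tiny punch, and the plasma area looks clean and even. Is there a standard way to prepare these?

As blood separates and dries, it leaves an invisible gradient: protein yield per area can be roughly doubled within 5 mm of the cells, then eases downward. A tiny punch therefore reflects its location. Throw away those first 5 mm and extract the next 15 mm intact, staying inside the plasma. For panel-wide shifts between replicates, calculate response × (mean total protein / that strip's total protein). Keep unadjusted results too, as this also cancels biological differences in total protein. Evidence across devices is lacking, so assay successive 5 mm segments of yours first.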